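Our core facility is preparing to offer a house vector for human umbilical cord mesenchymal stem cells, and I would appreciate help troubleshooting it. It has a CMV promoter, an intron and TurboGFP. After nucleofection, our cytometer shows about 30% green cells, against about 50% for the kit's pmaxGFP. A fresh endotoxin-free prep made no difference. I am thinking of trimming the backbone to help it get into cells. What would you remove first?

I would leave the backbone intact until you have tested it against the kit backbone with TurboGFP in both. You could see a gap like this with equally good delivery.

Although TurboGFP is closely related to the aggregating GFP in pmaxGFP, it tends to give dimmer cells. Some of those cells fall within the autofluorescence of your stem cells, and the apparent transfection efficiency drops. Aggregate stability might explain the kit reporter's advantage, but that is unproven, and there is too little evidence to predict how much of your gap it accounts for.

First, build the missing control. Replace the pmaxGFP reporter with your exact TurboGFP insert, including the translation start context. Keep it as the sole gene on the message in both plasmids.

Next, nucleofect your cord cells with equimolar amounts of the house vector (A), the pmax backbone carrying TurboGFP (B), and pmaxGFP (C). Include a nonfluorescent plasmid to define the negative gate. Run everything together and repeat on separate days, since routine changes in reagent, passage and density can produce twofold swings. An easier cell line could hide the difference, so stay with the cord cells.

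Then work out two ratios for each day, using both the positive fraction and the intensity. A/B compares the vectors fairly, and B/C shows the effect of changing the reporter. Your present ratio of 0.6 is those two multiplied together.

If A/B is near one and B/C is near 0.6, the reporter insert accounts for the shortfall, and you can offer the backbone as it is. If A/B is clearly below one, test your promoter and intron against the kit's versions first. Both effects may contribute.

Finally, see whether your green cells form a shoulder on the negative peak, which would make the count especially dependent on brightness. If you still suspect poor entry, measure plasmid in isolated nuclei by qPCR before trimming anything.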